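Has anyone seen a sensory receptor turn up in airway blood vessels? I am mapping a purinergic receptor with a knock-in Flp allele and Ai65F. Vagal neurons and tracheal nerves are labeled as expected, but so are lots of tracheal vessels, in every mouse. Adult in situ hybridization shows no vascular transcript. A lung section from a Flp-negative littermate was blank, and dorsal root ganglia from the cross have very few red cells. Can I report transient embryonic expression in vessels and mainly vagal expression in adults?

Neither claim follows yet. Your vessels are most likely background, since Ai65F alone can reproducibly express tdTomato in the vasculature of the trachea, bladder and gut. Lung can stay blank in those same animals. Your negative hybridization fits leak just as well as embryonic expression.

Go back to Flp-negative littermates and image the trachea itself, plus every other organ in your map. Keep reporter dosage, staining and exposure equal, and judge nerves and vessels separately. If vessels light up, write that they were also labeled without Flp and were not attributed to the receptor. This pattern rests on limited observations with no known mechanism, so clean tracheal controls would justify pursuing a driver-dependent explanation, including development.

As for "mainly vagal," a cross can label vagal neurons well yet miss the large majority of expressing dorsal root neurons. Probe both ganglia for the transcript, and calculate the fraction of all positive neurons that are red. If that fraction is low, the scarcity of red cells says little about the receptor.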